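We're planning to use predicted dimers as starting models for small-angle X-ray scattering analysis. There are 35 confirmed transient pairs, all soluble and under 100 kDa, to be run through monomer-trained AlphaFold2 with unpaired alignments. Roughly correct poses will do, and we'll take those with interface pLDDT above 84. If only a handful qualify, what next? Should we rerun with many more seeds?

Before generating more candidates, consider that their maker is also your only judge. Self-rated confidence can leave serviceable answers mingled with failures, so a low yield may partly reflect the filter. You might already hold medium-accuracy dimers good enough for scattering work, and spend days producing more only to reject those too.

Rescore what you have first. Interface energy can distinguish near-native poses from wrong ones better than pLDDT does, probably because the wrong ones often make so few contacts. After Rosetta FastRelax, with backbone and side chains tethered to their starting coordinates and ramping disabled, run InterfaceAnalyzer with REF15. Take forward models with cross-interface energies near −16 Rosetta units or lower, including those of middling confidence. This hasn't worked equally well for everyone, so test the score and its cutoff on comparable solved dimers before trusting the rescued models.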